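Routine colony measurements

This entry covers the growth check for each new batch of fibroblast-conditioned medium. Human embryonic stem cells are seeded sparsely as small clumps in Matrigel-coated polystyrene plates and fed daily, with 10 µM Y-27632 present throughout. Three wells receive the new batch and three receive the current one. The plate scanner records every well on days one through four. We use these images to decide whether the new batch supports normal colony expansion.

Sustained ROCK inhibition can make colony measurements misleading when sparse cells grow separately, as they do on untreated plastic in conditioned medium. These wells are coated with Matrigel, where colonies persist at 10 µM and junctions loosen at around 20 µM. Use the standard colony analysis.

1. Outline colonies with the same detection settings in every well, so that software choices do not create a difference between batches.
2. Inspect several outlines by eye, because debris and bubbles can be counted as colonies.
3. Divide each well's total colony area on day four by its area on day one. This corrects for uneven seeding and is unaffected by counting merged colonies as one.
4. Compare the ratios between batches, using the variation among replicate wells to judge whether a difference deserves a repeat.
5. Fix and stain for Oct3/4 and Nanog, because differentiating cells can spread and inflate the area.
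6. Accept the batch if expansion, colony appearance and staining match the current medium, since it must support both growth and an undifferentiated state.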